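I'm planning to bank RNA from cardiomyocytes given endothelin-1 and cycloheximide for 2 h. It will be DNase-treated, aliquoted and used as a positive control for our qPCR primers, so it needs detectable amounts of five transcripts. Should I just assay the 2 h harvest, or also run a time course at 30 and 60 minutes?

Best answer. Genomic DNA is the obvious worry, and your DNase step addresses it. A solitary late sample can also miss something short-lived, much as late scans miss mineral that implanted gels have lost under mouse skin.

That matters when cycloheximide is used to classify transcripts. Some are inhibited by 20–80% at 1 h and then catch up, probably through stress signalling and lost feedback, so resistance at 2 h cannot prove them immediate early.

Yours may do exactly that, but a positive control depends only on what is in the tube. No earlier result could change its suitability. Harvest at 2 h, confirm that all five targets amplify with the usual no-reverse-transcriptase control, and freeze your aliquots.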